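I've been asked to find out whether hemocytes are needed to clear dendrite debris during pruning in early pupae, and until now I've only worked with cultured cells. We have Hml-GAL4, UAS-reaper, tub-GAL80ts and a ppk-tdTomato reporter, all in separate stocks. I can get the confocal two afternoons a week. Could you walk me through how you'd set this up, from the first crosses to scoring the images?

I'd ablate hemocytes in late larvae and image debris from the dorsal ddaC neuron. Check which chromosomes carry your insertions, then get a fly colleague's help with balancers to build two stocks: Hml-GAL4 with ppk-tdTomato, and UAS-reaper with tub-GAL80ts. Allow six to eight weeks, and practise imaging meanwhile.

Cross ten virgin females to five males at 18°C, then shift early third instars to 29°C to induce reaper. Treat controls lacking reaper or GAL4 identically. Confirm ablation by bleeding wandering larvae and counting hemocytes, since survivors would undermine a negative result.

Collect white prepupae (time zero) onto damp paper. At 25°C, dendrites sever at around 5 to 8 hours and are cleared by 16 to 18, somewhat sooner at 29°C. Use morning collections for a 6-hour afternoon session and evening collections for an 18-hour one. Peel the case off older pupae, mount dorsal side up under a supported coverslip and take z-stacks with fixed settings.

Score two or three neurons in each of 10 to 15 pupae per group, blind, averaging per animal. Measure detached debris area separately from attached dendrite length to distinguish clearance from severing. Epidermal cells do much of this engulfment, so normal clearance is quite plausible, and a draper mutant makes a useful positive control.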